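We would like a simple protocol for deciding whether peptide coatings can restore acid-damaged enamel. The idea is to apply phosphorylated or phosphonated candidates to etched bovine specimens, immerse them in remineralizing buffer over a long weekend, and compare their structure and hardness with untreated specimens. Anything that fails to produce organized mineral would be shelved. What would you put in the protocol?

I would make artificial saliva the test medium and give it six days. A weekend in buffer can shelve a coating that works. On etched bovine enamel, a pair of related peptides yields only disordered mineral after three days in buffer, but organized, hard layers in saliva. How widely that applies is unsettled, and so is its cause.

Give the etched specimens 12 hours with preassembled peptide at 25 µM. Transfer them to commercial artificial saliva at 37 °C and refresh it every 24 hours. Gladness is a product known to work. Carry untreated and unmodified-peptide specimens through the same steps, with an established coating if you own one, and retain sound and etched-only enamel for comparison.

On day six, image cross-sections by SEM and perform nanoindentation. Working coatings win back most of the hardness lost to etching, though individual values vary widely, while controls barely recover. Hydroxyapatite peaks alone are insufficient, as disordered mineral gives them too.

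Keep candidates that form an ordered, hard layer. Shelve one for these conditions when it fails in saliva and another succeeds in the same run.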